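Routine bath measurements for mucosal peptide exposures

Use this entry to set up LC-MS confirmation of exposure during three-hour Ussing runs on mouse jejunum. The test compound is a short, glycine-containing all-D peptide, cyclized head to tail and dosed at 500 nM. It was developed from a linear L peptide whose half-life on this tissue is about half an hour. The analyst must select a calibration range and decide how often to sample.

1. Confirm the structure on the synthesis certificate. All-D peptides can be trimmed quickly when they end in free glycine, which has no D form. This compound is a ring with no termini, so that route is absent. Do not estimate its survival by doubling the linear peptide's half-life.

2. Plan as usual for most of the dose to persist. Standards from 50 to 600 nM, processed like the samples, cover the expected level and moderate losses.

3. Collect bath at dosing and then hourly. Dense early sampling adds little when slow change is expected.

4. Run a chamber without tissue in parallel, because adsorption can lower the concentration of a stable compound.

5. Report recovery as 100 times each concentration divided by the initial concentration, correcting for any replacement buffer.

6. Review the first run's final sample before processing the series. Stability findings for D-peptides are mixed across labs, so verify persistence on your tissue. If recovery is within assay tolerance, use the nominal dose as the exposure.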